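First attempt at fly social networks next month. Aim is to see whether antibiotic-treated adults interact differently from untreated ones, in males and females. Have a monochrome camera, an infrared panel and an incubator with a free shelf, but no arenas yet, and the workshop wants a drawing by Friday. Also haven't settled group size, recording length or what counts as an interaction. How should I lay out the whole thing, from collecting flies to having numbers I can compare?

I'd film groups of 12 same-sex flies in circular arenas, 60 mm across and 3 mm deep, with walls sloping at about 11 degrees to limit climbing. Don't lower the lid to reduce overlaps, since tight headroom can alter walking more in the larger females and mimic a sex difference. Draw these in translucent white plastic with a loading hole and Sigmacote-treated glass lids, and test one before ordering more. Backlight with diffused infrared, provide even visible light, fit an infrared-pass filter, and aim for 10 pixels/mm at 30 frames per second.

Collect virgins under light anaesthesia and house each group on antibiotic or vehicle food for five days at 25 °C on a 12:12 cycle. Plate homogenates on MRS agar to confirm depletion. Aspirate flies in, allow 15 minutes to settle, and record for 30, always at the same time of day. Aim for 15 to 20 groups per sex and treatment, running all four combinations daily and rotating positions.

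Track with FlyTracker or TRex. Group averages usually tolerate identity swaps, but correct a few videos to check that yours do. Start by counting an interaction when one fly is within two body lengths of another, facing within 90 degrees of it, for at least a second. Fix these thresholds after a pilot.

Calculate interaction rate, duration, clustering and betweenness per group, which is your replicate, and model treatment, sex and their interaction, blocking by day. Also compare walking speed (edge and centre separately) and networks built from time-shifted tracks, since sluggish flies can look less social.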